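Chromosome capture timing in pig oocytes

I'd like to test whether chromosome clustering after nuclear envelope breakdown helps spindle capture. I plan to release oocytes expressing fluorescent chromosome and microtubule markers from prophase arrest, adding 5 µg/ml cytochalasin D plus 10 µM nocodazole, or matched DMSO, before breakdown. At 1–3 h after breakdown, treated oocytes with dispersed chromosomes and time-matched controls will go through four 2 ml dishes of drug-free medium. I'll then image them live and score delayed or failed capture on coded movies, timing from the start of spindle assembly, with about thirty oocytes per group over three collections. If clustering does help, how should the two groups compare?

Since the drugs go in before breakdown, they could conceivably shift chromosomes inside the intact nucleus and change their starting positions. To explain your result, that shift would have to rival the dispersal caused by blocking clustering. In fully grown oocytes, chromatin is largely gathered around the nucleolus or held near the envelope, and the major actin- and microtubule-driven movements come at breakdown, so a large earlier effect is unlikely. A few pre-breakdown images would confirm this.

Residual drug could also slow capture directly. However, both drugs are reversible, four 2 ml washes dilute carried-over medium enormously, and timing from the start of spindle assembly removes most of the recovery lag. Your movies will show whether microtubules then grow at a normal rate.

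If clustering helps, treated oocytes should take longer to capture all their chromosomes, and more should show delayed or failed capture, while clustered controls capture theirs promptly and almost completely. The stragglers should be the chromosomes farthest from the forming spindle, with nearby ones caught normally, which would also distinguish a distance effect from lingering drug action. Expect delays to be the clearer signal, since many outlying chromosomes will eventually be collected.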